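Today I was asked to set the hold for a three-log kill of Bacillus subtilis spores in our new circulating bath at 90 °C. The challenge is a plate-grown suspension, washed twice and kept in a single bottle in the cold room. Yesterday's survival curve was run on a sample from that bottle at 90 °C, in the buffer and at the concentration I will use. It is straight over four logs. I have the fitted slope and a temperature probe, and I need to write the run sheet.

Does yesterday's curve describe what I am going to heat? Lightly washed spores from plates tend to survive wet heat longer than purified ones, so a D-value taken from a gradient-cleaned fraction could leave me short. Here, though, the curve came from the challenge bottle itself, with no further cleanup. Whatever resistance goes with two washes is already in the slope, and I can do the ordinary calculation.

I will take D as −1/slope of the log10 survival plot and use 3D, which lies within the straight part of the curve. With the rack fully loaded, I will probe a blank tube of buffer in the slowest-heating position and time its rise to 90 °C. The run sheet will specify that lag, plus 3D, plus our normal margin.

For confirmation, I will mix the bottle, place challenge tubes at the coldest position, and compare their counts with unheated controls, starting high enough to see a thousandfold reduction. I can write the sheet this afternoon.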